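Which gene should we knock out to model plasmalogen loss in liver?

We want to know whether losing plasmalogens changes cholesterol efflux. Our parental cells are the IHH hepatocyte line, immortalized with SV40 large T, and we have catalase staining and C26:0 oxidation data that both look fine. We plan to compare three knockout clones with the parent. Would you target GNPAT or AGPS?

Change the parent before choosing a gene. IHH cells are already markedly short of plasmalogens, so you would be comparing deficient cells with deficient cells and could wrongly conclude that plasmalogens do not matter.

The line lacks PEX7, the receptor that imports AGPS and other proteins with a type 2 peroxisomal targeting signal (PTS2). Phytanic acid α-oxidation suffers too. Your checks miss this because catalase enters through PTS1 and β-oxidation is preserved.

Make either knockout in control skin fibroblasts. HepG2 is suitable for PTS2 import and α-oxidation, but its plasmalogens can be very low. If you need liver cells, first measure your HepG2 stock beside control fibroblasts, using the ratio of C16:0 dimethylacetal to C16:0 methyl ester.

Include your IHH cells in that run, as the evidence comes from a single stock, and stain them for thiolase. Diffuse thiolase beside punctate catalase indicates the PTS2 defect. You could then compare IHH with and without added PEX7, provided you first show that plasmalogens actually recover.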